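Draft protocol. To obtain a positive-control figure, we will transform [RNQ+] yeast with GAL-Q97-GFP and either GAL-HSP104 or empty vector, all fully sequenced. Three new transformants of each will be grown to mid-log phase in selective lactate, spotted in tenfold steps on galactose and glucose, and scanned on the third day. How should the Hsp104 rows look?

Comments. A faulty construct is the standard concern, but sequencing has dealt with it.

Notice, however, that protection begins no earlier than the attack. Unless it works quickly, it will miss most cells. Q97 aggregates within hours of reaching galactose, when extra Hsp104 has had little time to act, so these rows may hold only scattered colonies and make a sound control look broken. An overnight galactose preculture gives uniform rescue, probably because Rnq1 seeds dwindle and protected cells accumulate. Amend the draft as follows.

1. Transfer part of every culture, vector included, to selective 2% galactose overnight, leaving the rest in lactate.
2. Spot both sets at matched densities. Preinduced glucose spots may be unequal, because Q97 kills cells during preculture.
3. Adjust the induction time if necessary, until Hsp104 grows evenly and vector remains inhibited.
4. Tally colonies in the direct rows against vector, and report a consistent excess as support for suppression.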